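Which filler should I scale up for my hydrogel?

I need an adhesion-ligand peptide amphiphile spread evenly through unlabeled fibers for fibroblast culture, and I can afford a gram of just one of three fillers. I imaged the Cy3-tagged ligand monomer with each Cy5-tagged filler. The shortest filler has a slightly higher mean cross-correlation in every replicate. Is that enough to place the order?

**Best answer:** Hold the order until you know whether that lead belongs to the filler or to its labeling. Moving the dyes between monomers can change the whole correlation distribution, including its mean, and your replicates all share any such bias.

Make small batches with Cy5 on the ligand monomer and Cy3 on the fillers. View those results beside your originals without merging them. A new winner, or a shift as big as your lead, means the images cannot choose.

Either way, base the purchase on untagged material. Run a composition series at fixed total concentration, reading circular dichroism near 220 nm at the assembly plateau. Mixing is suggested when a blend differs beyond error from the mole-fraction-weighted average of its pure components. Next, dilute 1:1 blends and pure controls 100-fold into D2O, check that fibers remain, and monitor each monomer's mass over minutes to days. Look for ligand and filler exchange curves that move together.

Buy the filler that both tests favor, but don't infer a ligand spacing from either.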